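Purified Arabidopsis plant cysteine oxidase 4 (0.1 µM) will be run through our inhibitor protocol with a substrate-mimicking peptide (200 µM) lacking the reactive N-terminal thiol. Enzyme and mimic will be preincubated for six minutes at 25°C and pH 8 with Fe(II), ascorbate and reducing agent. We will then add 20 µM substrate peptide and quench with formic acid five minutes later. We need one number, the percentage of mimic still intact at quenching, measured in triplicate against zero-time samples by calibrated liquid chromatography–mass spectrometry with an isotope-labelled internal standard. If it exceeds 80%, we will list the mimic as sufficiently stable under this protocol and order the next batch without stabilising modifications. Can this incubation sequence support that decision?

The measurement registers the amount of mimic with the intact mass and retention time at quenching, relative to zero time. Starting from 200 µM, failing the threshold requires a loss of at least 40 µM over eleven minutes.

The first consideration is whether the sequence could make an unstable mimic look stable. Substrate might protect it by competing for the enzyme, but the mimic has six minutes without substrate and a tenfold excess thereafter. The enzyme is also scarce: at 0.1 µM, consuming 40 µM would take 400 turnovers, or about 0.6 per second. Slow enzymatic conversion could therefore pass, as could a mimic that inactivates the enzyme. Either would matter to a claim that the enzyme cannot process the mimic. The proposed claim, however, concerns survival under this protocol, and these are the protocol's own concentrations and times.

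Damage could also occur without the enzyme, since iron, ascorbate and oxygen can generate oxidants that attack peptides lacking a thiol. Oxidation and cleavage both change the mass, so they would count as loss of the parent whether or not the products were detected. An enzyme-free control would identify the cause without altering the required number. Subtler changes, such as isomerisation or deamidation, could overlap with the parent signal, but at pH 8 and 25°C these take hours to days or longer even in susceptible sequences, far too slow to affect a fifth of the material.

The remaining issue is analytical distortion. The labelled internal standard corrects for variation in injection and ionisation, calibration establishes the response, and zero-time samples supply the starting amount. Formic acid stops enzymatic turnover, and any slow chemistry afterwards would also act on the quenched zero-time samples. The substrate is chemically distinct from the mimic, with a thiol-bearing terminus that allows it and its oxidised product to be distinguished. Triplicates with this method should give precision of a few percent, adequate for detecting a 20% loss.

The experiment thus measures the quantity on which the decision rests, under the conditions to which it applies. The sequence should be run as planned, and a result above 80% supports listing the mimic as sufficiently stable under this protocol and ordering the next batch unmodified.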